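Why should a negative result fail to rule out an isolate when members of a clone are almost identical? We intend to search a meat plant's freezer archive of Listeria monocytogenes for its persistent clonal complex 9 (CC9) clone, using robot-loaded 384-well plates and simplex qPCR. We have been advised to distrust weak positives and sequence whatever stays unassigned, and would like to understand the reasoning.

The assay measures something different from what defines the complex.

Membership in CC9 depends on seven housekeeping genes. Amplification depends on lmo1118, an accessory gene. Near-identical members of a meat-plant clone can differ in carrying it, and those lacking it remain CC9 but test negative on any instrument. Deletion through the insertion sequence IS1542 is a possible explanation, and the loss could occur in the plant or in culture.

A negative can thus mean either another complex or CC9 without its marker. It follows that only a positive identification justifies exclusion.

That identification must itself be reliable. In simplex reactions, wrong-complex signals can pass Ct ≤ 25, and a stricter threshold largely prevents such calls. Start your local cutoff at Ct < 18, a value from one laboratory's assays using 5–15 ng of DNA per 10 μL reaction.

Finally, a genome reveals the defining genes whether or not the marker is present.

Screen the archive for CC9, then pass negative and intermediate isolates through the plant's other complex assays. Check the remainder by prs/plcA species qPCR, and sequence everything still unidentified to determine its complex and relatedness.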